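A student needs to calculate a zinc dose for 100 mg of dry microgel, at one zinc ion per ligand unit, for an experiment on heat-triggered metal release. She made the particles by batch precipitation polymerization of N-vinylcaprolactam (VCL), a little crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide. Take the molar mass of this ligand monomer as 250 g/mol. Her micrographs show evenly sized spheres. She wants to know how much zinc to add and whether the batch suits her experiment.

**Question 1. Can she calculate the dose from her recipe?**

She cannot do so reliably. The feed implies 0.15/(0.15 × 250 + 0.85 × 139.2) moles of ligand per gram, or about 0.096 mmol in 100 mg. That assumes VCL joined the particles in proportion. A fast comonomer with hydrophobic groups near the backbone can instead exclude VCL and still form even spheres. Pure comonomer particles would hold 0.40 mmol in 100 mg, so she could be adding only a quarter of the zinc required.

**Question 2. How should she find the right dose?**

She should dialyze and dry some product, weigh out m grams, and record proton NMR in deuterated chloroform with a known amount of benzyl benzoate. She then integrates a standard peak and a pyrazole peak above 6 ppm that overlaps nothing else.

With I for integral and H for proton count, the ligand amount in moles is n = n_standard × (I/H)/(I_standard/H_standard). Her 100 mg portion needs 0.100 × n/m moles of zinc. Leaving crosslinker aside, the VCL amount is v = (m − 250n)/139.2, and the true ligand fraction is n/(n + v).

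**Question 3. Can this batch collapse to drive release, and what if it cannot?**

She should expect little or no collapse, and check by comparing hydrodynamic sizes at 20 and 50 °C before adding zinc. Constant size without poly(VCL) signals indicates exclusion. Growing size and polydispersity suggest aggregation, which can hide collapse. She can confirm a real transition through turbidity, fading poly(VCL) NMR signals in heavy water, and reversal on cooling.

If the batch fails, a long-spacer pyrazole methacrylate should give a composition close to the feed. To keep her ligand, she can lower its loading or add it about three minutes after initiation, although some enrichment will probably persist. This guidance comes from a narrow set of monomers, so each new batch needs its own assay and dose.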